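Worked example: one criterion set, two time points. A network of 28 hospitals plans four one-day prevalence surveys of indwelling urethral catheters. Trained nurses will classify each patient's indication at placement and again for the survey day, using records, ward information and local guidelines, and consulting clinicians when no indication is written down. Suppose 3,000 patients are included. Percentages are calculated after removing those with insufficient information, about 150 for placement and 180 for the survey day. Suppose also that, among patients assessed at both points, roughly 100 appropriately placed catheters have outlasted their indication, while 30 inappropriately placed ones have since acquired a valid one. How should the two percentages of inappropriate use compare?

Each percentage responds to whether a nurse can establish a valid indication at the relevant time. The denominators are about 2,850 for placement and 2,820 for the survey day. Among patients assessed twice, 100 move into the inappropriate category and 30 move out, a net gain of 70. If indications never lapsed or arose, these paired classifications would agree apart from rating errors.

The exclusions could hide inappropriate use, since a catheter that nobody can explain may well be unjustified. However, they amount to only 5% and 6% of patients, and consulting clinicians helps separate unwritten indications from absent ones. Even if every excluded catheter were inappropriate, an illustrative 10% at placement would become 14.5%, and 12.5% on the survey day would become about 18%. That would be a worthwhile correction, but it cannot conceal widespread misuse, and it would widen the gap.

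The comparison could also be distorted because different patients are missing at each point. If those missing at placement are also missing on the survey day, only 30 extra patients drop out, and even if all had been inappropriately catheterised, they would offset just 30 of the 70. If the missing groups did not overlap at all, their inappropriate rates would need to differ by roughly 40 percentage points to erase the gap. Nothing here suggests such an imbalance, and substantial overlap is likely because poor records affect both assessments.

Inappropriate use should therefore be higher on the survey day by about 2.5 percentage points, from 70 divided by roughly 2,800. The absolute percentages cannot be calculated from the figures supplied. Both should be reported with their denominators and exclusions, alongside the 100 and 30 transitions, which show that catheters outlast their indication more often than they acquire one.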